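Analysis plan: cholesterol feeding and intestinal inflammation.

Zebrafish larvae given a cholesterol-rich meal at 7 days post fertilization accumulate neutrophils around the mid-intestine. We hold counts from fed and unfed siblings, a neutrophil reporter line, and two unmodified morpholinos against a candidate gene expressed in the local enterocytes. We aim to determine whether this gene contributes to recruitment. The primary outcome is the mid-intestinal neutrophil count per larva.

The pinocytic cells of this segment absorb useful amounts of unmodified morpholino from swallowed water. Delivery will therefore be by immersion, since egg injections largely wear off by this age and conjugates are unnecessary. Each oligo, or a matched control, will be supplied at 20 µM from day 6, for 24 hours before feeding and continuously until scoring. We will compare diet-induced recruitment between groups. Because supporting evidence is limited, knockdown will be verified in the absorbing cells. We expect incomplete, local depletion, so unchanged counts will not exclude a role.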